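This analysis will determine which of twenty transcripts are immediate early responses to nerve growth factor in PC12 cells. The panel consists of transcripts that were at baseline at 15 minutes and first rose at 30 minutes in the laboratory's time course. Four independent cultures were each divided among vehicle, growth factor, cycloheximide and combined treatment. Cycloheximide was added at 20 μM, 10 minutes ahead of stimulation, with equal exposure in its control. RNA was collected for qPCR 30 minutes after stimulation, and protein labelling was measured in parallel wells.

The standard analysis calls a transcript immediate early if its induction survives cycloheximide at one harvest, and its weakness is that a late harvest can miss a temporary inhibition. RNA may go on accumulating under the drug, so a transcript that was substantially suppressed at 1 h can appear untouched at 2 h. That requires an interval between the start of induction and sampling. Here, every panel transcript first rises at 30 minutes, which is when the RNA was collected. We will therefore use the standard comparison on the existing samples.

1. We will confirm from the labelled wells that translation was blocked, and check that the reference genes are stable across treatments.
2. We will convert normalized Cq values to linear quantities for vehicle (U), growth factor (S), cycloheximide (C) and combined treatment (B).
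3. We will test S against U, treating each culture as a replicate. Transcripts without significant induction will remain unclassified, because a small denominator makes the ratio unstable.
4. We will estimate fractional inhibition as 1 − (B − U)/(S − U), with a confidence interval.
5. We will also estimate 1 − (B − C)/(S − U), which treats the drug's own effect as additive, and flag any transcript whose assignment differs.
6. We will assign transcripts inhibited by less than 20%, including superinduced ones, to the immediate early class. Those at 20–80% will be probable second phase. Those above 80% will be clear second phase, provided cycloheximide alone has no effect.
7. We will plot the four conditions for each transcript and report its class alongside both estimates and the harvest time.

The thresholds are working conventions, so estimates whose intervals cross one will be described as borderline. Partial inhibition will be taken to suggest only that full induction needs new protein. No further harvest is required for this panel.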